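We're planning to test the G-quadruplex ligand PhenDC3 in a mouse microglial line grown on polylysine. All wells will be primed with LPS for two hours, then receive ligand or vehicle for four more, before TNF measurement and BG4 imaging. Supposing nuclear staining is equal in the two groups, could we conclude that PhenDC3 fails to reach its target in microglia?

You would be drawing a conclusion about microglia in general from cells that had all been pushed into one state before dosing. The abundance of a short-lived target reflects its production as well as its stabilization. If stimulus and drug together reduce production, successful binding may yield no net gain.

There is a nearby precedent. In a mouse macrophage line, pyridostatin raises BG4 signal on its own, but fails to when LPS comes first or simultaneously, even though co-treatment inhibits cytokines. Loss of transcription-generated single-stranded DNA is one possible reason. Your ligand and cells differ, so I can only suspect the same interaction, but it would lead you to blame poor access for what priming had concealed.

Equal staining is therefore uninterpretable until you have a ligand-only control. Pilot vehicle, PhenDC3 alone, LPS alone and LPS followed by PhenDC3, with matched timing and a dose tolerated alongside LPS. Compare mean BG4 intensity per nucleus across three independent experiments. Let the unprimed pair answer your question: a PhenDC3-to-vehicle ratio consistently above one would support stabilization in microglia, even if the primed pair is identical.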